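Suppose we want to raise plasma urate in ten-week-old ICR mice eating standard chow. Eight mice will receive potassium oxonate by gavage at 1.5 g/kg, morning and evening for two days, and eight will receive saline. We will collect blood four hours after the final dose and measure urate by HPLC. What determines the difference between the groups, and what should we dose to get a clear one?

Start from a balance:

Rate of change in urate = production − breakdown by uricase − excretion.

Oxonate reduces the breakdown term. The difference at sampling is the extra urate that accumulated, minus whatever has since cleared. A large dose therefore guarantees nothing, and in ICR mice this regimen gives no detectable rise at four hours. Residual uricase activity is the likely reason, but the balance also allows a peak that has already passed.

The equation offers another lever, production, and inosine is a urate precursor. Freshly suspend inosine and oxonate in saline to deliver 1.5 g/kg each in 5 mL/kg, and keep your schedule. Expect roughly 120 µM, the low end of normal for humans. Separate the contributions with saline, oxonate-only and inosine-only groups.

The balance need not come out alike everywhere. Labs get differing results, and a week of oral oxonate alone raises serum urate in Kunming mice, with kidney injury. Check yours against saline at one, two, four and eight hours. Keep oxonate alone if it gives an adequate window, and otherwise add inosine.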